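Staining for TEX14 is intended to count the bridges joining germ cells in fetal mouse ovaries. Because this protein arrives after a bridge forms, early counts omit many bridges that are really there. A marker tied to one state of its target leaves the other states out of the inventory.

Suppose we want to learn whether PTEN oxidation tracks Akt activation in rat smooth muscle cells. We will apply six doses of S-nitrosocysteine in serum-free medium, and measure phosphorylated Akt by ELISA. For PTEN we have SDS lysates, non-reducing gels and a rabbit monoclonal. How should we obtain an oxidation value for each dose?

Any value built from summed bands assumes that the inventory is complete. Here the antibody is the selective marker, and oxidized PTEN is the young bridge: after S-nitrosocysteine it can be hard to detect, probably because its epitope is inaccessible. The customary oxidized/(oxidized + reduced) ratio would run low, and Akt might seem to respond without PTEN oxidation.

Instead of finding a second marker, as one would for bridges, measure the visible form. Normalize the reduced band to total protein, and plot its percentage loss from untreated cells against Akt phosphorylation. Incubate lysate aliquots with vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C in darkness. Attribute the loss to a probable disulfide if DTT reverses it and ascorbate does not.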